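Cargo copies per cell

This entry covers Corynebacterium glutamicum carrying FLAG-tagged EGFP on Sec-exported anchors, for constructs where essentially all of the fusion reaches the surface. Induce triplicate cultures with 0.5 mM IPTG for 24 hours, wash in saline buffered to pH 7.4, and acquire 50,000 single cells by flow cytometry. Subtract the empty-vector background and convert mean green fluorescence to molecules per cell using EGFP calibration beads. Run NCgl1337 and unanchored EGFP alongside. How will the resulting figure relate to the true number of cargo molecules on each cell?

The beads convert brightness into an equivalent number of mature, fluorescent EGFP molecules. That equals the cargo number only if nearly every copy on the cell has folded and formed its chromophore.

Sec export makes this unlikely. The chain crosses the membrane unfolded and must fold outside, without cytoplasmic chaperones. EGFP does this poorly, and its two cysteines can form incorrect disulfides that trap it in a dark state. Such copies can still be anchored and carry an intact FLAG tag. Because essentially all of the fusion is exported, the loss affects the whole population being counted. Washing at pH 7.4 avoids acid quenching but will not rescue misfolded protein.

The controls cannot correct for this. Unanchored EGFP folds in the cytoplasm and will be bright, while the NCgl1337 fusion faces the same export problem. The fluorescent fraction is unknown and may vary between anchors, so no single correction factor applies.

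For a count, use a quantitative anti-FLAG immunoblot of a known number of cells against a tagged standard. Saturating anti-FLAG staining with antibody-binding calibration beads will estimate the accessible copies. If a fluorescent readout is needed, superfolder GFP tolerates Sec export better, although it still needs checking against the tag.

The EGFP figure will therefore fall below the true number, probably far below, and may be close to background on well-loaded cells. Report it only as fluorescent EGFP equivalents per cell.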